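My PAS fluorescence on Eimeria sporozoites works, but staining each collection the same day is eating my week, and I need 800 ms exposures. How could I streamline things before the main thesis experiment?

I'd bank fixed sporozoites and stain in batches, since amylopectin is insoluble and should keep in buffer. The 800 ms exposure is only a problem if it causes bleaching or slows imaging, but you can probably shorten it.

1. Fix each collection immediately in 4% paraformaldehyde for 30 minutes, prepare several slides and store them in PBS at 4°C. Fixing and storing in methanol can dim PAS fluorescence in Toxoplasma cysts, so I'd avoid it here, though Eimeria may differ. If slide making is the bottleneck, bank fixed suspensions in PBS, allowing for losses during spins.

2. Validate fixation and storage by splitting one collection and comparing your current same-day method with two and four weeks stored, ideally extending to your longest planned delay.

3. Check the optics on an existing slide. Use a TRITC or Texas Red filter and your highest numerical aperture objective, and remove any neutral density filters. Binning 2 × 2 could get you near 200 ms if you don't need individual granules.

4. If it's still dim, compare 5 and 10 minutes in fresh 0.5% periodic acid against 15 and 30 minutes in Schiff. If cells are already deep magenta, try diluted Schiff instead, because heavy staining can quench fluorescence.

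5. Stain complete biological replicates together, with an amylase control and a slide from one reference batch, then keep acquisition settings fixed and measure with a Fiji macro.

Keep oocyst age and time from excystation to fixation consistent, because living sporozoites use up their amylopectin.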